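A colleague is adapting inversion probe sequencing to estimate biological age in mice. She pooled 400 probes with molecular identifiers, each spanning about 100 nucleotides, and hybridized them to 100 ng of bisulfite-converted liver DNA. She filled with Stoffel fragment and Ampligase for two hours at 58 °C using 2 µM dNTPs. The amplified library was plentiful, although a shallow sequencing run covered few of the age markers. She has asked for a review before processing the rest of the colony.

Most people would first add more nucleotide, reasoning that 2 µM is low for a polymerase, and then sequence deeper. I would reduce it to 5–50 nM. In this chemistry, correct circles compete with empty and chimeric products, and extra dNTP can leave fewer inserts. Arm displacement or extension of misbound probes might be responsible, but neither is established.

She will not run out. Multiplying about 34,000 mouse genome copies by 400 targets and 100 nucleotides gives a little over 2 fmol, against 125 fmol in 25 µL at 5 nM. I recommend the following repeat.

1. Inspect the probes for arms of roughly 28 nucleotides with low GC and few CpGs, and substitute for CpG-dense targets if possible.
2. Keep the 100 ng input, with each probe at 25 pM. After denaturation, anneal at 54 °C and then 50 °C for an hour each.
3. Add preheated reagents for a final 25 µL with 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. Treat the enzyme and additive amounts as starting values.
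4. Fill for 16 hours at 50 °C. Her short, warm incubation probably cost inserts too.
5. Extend this to six full-panel reactions, crossing 5, 50 and 500 nM with 50 and 53 °C. The advice rests on little evidence from human DNA, and other groups' findings are mixed, so she must check it in mouse.
6. Sequence all six, since a plentiful library can be largely empty. Tally reads with inserts, reads with under five bases between arms, and unrelated reads, noting arms from different probes. Among the insert-rich conditions, keep whichever covers the most markers.
7. Merge reads sharing a molecular identifier and compare the methylation values with an independent method.

She should anticipate usable depth at only about half the markers. If her age model requires all 400, multiplex amplicon sequencing may suit it better.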